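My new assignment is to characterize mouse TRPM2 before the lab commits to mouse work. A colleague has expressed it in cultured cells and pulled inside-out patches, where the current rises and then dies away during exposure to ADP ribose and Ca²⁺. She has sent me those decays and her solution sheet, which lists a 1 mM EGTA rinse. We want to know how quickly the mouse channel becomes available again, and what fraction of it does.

When Ca²⁺ promotes inactivation, detailed balance requires the inactivated state to bind Ca²⁺ more tightly than the active channel does. Recovery therefore runs at about k₀/(1 + [Ca²⁺]/K), where k₀ is its rate without Ca²⁺ and K is that state's apparent dissociation constant. Her rinse leaves about 1 nM. That lets zebrafish TRPM2 recover, but human TRPM2 appears to stay trapped, returning partly at low picomolar levels. I don't know which the mouse resembles, so I'll try EGTA first and keep it if it works.

Otherwise, my wash will be 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, brought to pH 7.1 with NaOH. The crucial things are the CDTA, the absence of competing Mg²⁺, and the absence of ADP ribose, which stabilizes the Ca²⁺-bound inactivated state. Every bath gets 10 µM dioctanoyl-PIP₂ to maintain the lipid and 200 µM AMP to block TRPM4-like currents. The pipette gets 1 mM EGTA. Before swapping chelators, I would estimate free Ca²⁺ as apparent Kd × total contaminating Ca²⁺ ÷ unbound chelator.

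At 37 °C, I'll inactivate with 32 µM ADP ribose and about 110 µM free Ca²⁺, switch rapidly to the wash, and probe with 1–2 s agonist pulses between ten seconds and several minutes. I'll use few pulses, since channels rescued in CDTA can inactivate again very quickly. Then I'll fit peaks, normalized to the first response, against accumulated wash time without the pulses, reporting both time constant and plateau.

My check is EGTA followed by an equally long CDTA wash on the same patch, with zebrafish TRPM2 as a positive control. A response only after CDTA would support trapping. I must note that even the human evidence is qualitative, that the picomolar figure is calculated from 25 °C constants, and that CDTA might remove structural metals. None of this would establish recovery inside a mouse cell.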